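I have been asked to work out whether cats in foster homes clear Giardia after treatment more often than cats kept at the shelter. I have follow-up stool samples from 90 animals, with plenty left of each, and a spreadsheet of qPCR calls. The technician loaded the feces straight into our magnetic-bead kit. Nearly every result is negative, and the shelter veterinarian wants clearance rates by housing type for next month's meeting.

My clearance rates depend on those negatives, but direct fecal extracts can nearly all inhibit PCR. I'll spike control DNA into reactions with extract or water in one run; delays above one cycle indicate inhibition. If they appear, I'll wash 100 mg of feces in 1 mL of 2:1 chloroform:methanol in the hood, centrifuge, discard both liquids, dry all solids at 40°C, and extract. Lipids dissolve while DNA mostly stays behind. Evidence is limited, so paired aliquots must show smaller delays and known positives amplifying at least as early. I'll dilute and retest still-inhibited extracts before counting cures.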